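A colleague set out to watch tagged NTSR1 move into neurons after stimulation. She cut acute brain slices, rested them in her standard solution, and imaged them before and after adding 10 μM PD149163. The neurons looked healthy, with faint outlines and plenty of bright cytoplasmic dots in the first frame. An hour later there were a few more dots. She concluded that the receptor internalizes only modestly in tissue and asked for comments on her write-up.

Faint outlines and abundant dots before any drug suggest that much of the receptor had already left the membrane. Slicing probably liberates the tissue's own peptide, and perfectly healthy neurons will respond to it. Her agonist may have had little left to move.

Before accepting the conclusion, I would repeat the experiment with the reversible antagonist SR48692 at 1 μM in the recovery and holding baths. A slice should stay there until it goes under the microscope. She should then perfuse warm, drug-free ACSF, record a baseline, apply the same agonist dose, and count puncta at quarter-hour intervals for an hour. Adding a blocker may seem self-defeating, but 10 μM PD149163 still drives clear internalization despite carryover. Weak doses would be harder to interpret.

Some initial dots will remain, so each slice serves as its own reference. Unstimulated and continuously blocked slices should show no rise. Because peptide release is inferred and the benefit has not been quantified, she should run her original recovery alongside and see how much changes.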